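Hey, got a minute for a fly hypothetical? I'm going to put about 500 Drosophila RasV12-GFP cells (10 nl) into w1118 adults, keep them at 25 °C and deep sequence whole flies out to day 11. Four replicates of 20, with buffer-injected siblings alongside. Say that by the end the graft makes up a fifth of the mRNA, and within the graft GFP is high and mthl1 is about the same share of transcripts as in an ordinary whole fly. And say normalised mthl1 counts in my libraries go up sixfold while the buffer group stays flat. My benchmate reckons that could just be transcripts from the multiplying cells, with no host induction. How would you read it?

I'd read it as host induction, roughly sevenfold as a share of host mRNA. Your benchmate is right that the libraries include graft transcripts, but on your numbers those can't explain the rise.

Call the mthl1 share in an ordinary fly 1. The graft is also at 1 and supplies a fifth of the mRNA, so with an unchanged host you'd get (0.8 × 1) + (0.2 × 1) = 1. Normalised counts would stay flat, because you've just replaced some host RNA with graft RNA that is equally rich in mthl1. GFP will climb as the cells multiply because the host has none, but that logic only applies to transcripts enriched in the graft.

To reach sixfold on its own, the graft would need an mthl1 share of (6 − 0.8) / 0.2, or 26 times that of an ordinary fly, and you've put it at about 1. Even if you were out by a factor of two, the whole-fly value would only reach 1.2.

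Taking the graft's contribution away leaves the host at (6 − 0.2) / 0.8, or about 7.25 times baseline, with the injected cells supplying only around 3% of your mthl1 reads. The flat buffer group also rules out the injection wound or eleven days of ageing as sufficient explanations. So the extra mthl1 is coming from the flies' own tissues in response to the graft.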